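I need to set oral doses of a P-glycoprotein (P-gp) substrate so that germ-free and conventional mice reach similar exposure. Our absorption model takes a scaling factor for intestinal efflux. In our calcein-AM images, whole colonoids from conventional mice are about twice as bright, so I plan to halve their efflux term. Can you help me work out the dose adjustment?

Leave that factor out, because it could move your dose the wrong way. A microbiota can increase P-gp while greatly increasing carboxylesterases, which generate calcein's fluorescence. Inward-facing colonoids also retain what they export. Doubled brightness is compatible with more efflux.

Obtain the model input by measuring your drug's permeability both ways across barrier-checked monolayers from each mouse, with and without tariquidar. Fit the efflux term to the inhibitor-sensitive transport, then confirm exposure in a pilot. Lysate hydrolysis rates will help check the esterase explanation, which is presently only plausible.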